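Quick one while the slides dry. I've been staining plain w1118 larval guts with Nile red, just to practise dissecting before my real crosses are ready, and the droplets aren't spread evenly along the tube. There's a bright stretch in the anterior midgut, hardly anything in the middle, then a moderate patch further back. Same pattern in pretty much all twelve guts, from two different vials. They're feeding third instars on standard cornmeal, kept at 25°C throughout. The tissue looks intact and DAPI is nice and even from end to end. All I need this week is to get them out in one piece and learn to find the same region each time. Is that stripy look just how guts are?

Yes, that's how guts are. The midgut is divided into regions with different jobs, and feeding larvae typically have plenty of droplets anteriorly, few in the acidic middle region, and more again further back. The same pattern in twelve intact guts with even DAPI suggests your dissection and staining are working well.

You can use the week to make finding your region routine:

1. Lay each gut out without stretching it, keeping the proventriculus and gastric caeca at the front and the Malpighian tubule junction at the back.
2. Choose your region by its distance from one of those landmarks, since the bright patches may shift in your real crosses.
3. Save a tiled image of a good gut as your reference map.

Holding the gut by the foregut or hindgut will keep forceps marks off the part you want to image.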